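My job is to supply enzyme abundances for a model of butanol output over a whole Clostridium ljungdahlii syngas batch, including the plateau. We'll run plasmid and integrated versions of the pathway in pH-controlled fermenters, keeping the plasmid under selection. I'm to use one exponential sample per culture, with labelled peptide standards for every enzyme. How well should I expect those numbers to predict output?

The obvious worry is that peptides ionise unequally, but the labelled standards take care of that. I'm less comfortable turning a single early measurement into a constant. Whenever a quantity drifts, a calculation that freezes it carries the error through all the remaining time.

Here the frozen quantity is the pathway's share of soluble protein. By stationary phase it can fall by over a third with a plasmid, even under selection, and rise by about half with an integrated copy. The evidence is sparse and the decline unexplained, but I'd expect the model to overrate the plasmid strain and underrate the other. We might then blame the kinetic constants.

Late divergence may be what separates these producers, so the model needs it. I'll find each plateau in a pilot, then harvest triplicates in early exponential phase and on entry to stationary phase, with gas still flowing. If I'm held to one harvest, I'll take the later one and label it as describing that stage only.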